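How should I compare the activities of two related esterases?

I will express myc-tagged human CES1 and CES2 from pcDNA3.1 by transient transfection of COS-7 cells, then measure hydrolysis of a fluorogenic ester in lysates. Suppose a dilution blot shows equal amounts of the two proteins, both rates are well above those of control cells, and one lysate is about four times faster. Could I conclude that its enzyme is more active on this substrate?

Best answer: Subtract the control-cell rate from each lysate's rate, then divide by the amount of tagged enzyme measured on your blot. Those corrected values are the comparison you want. Use initial rates, and include a catalytically dead mutant that expresses normally, so that you can attribute the extra hydrolysis to the enzyme's own active site.

You may see advice to repeat comparisons of related proteins in a second vector. That matters when one accumulates much less than the other and you are about to blame the protein or give up on assaying it. A shared vector can restrict one relative disproportionately, as happens to human G6PC2 beside G6PC1 with pcDNA3.1D in rat 832/13 cells.

In the case you describe, the protein levels already match and both activities are measurable. There is no expression gap to explain, and recloning would at best give you the matched levels you started with. Keep your pcDNA3.1 constructs, and report the enzyme with the higher corrected rate as more active on this substrate under your assay conditions.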